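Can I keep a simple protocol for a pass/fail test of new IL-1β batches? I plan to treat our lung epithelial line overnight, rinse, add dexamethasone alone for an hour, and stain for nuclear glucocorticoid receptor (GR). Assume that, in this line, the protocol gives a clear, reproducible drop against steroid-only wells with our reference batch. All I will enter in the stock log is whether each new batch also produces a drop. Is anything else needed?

Your protocol will do the job.

Rinsing becomes a problem when it hides the response. In A549 cells, overnight IL-1β reduces nuclear GR by roughly 30% if it is also in the steroid medium, whereas a switch to steroid alone leaves no clear reduction. Someone testing batches that way could throw out good cytokine.

You, however, are starting from a protocol that reliably shows a drop after the rinse. It has not made active IL-1β look inactive in your line. Whether continued exposure would deepen the drop is irrelevant to a yes-or-no entry in a stock log, so you don't need another arm to find out.

Run each new batch beside the reference batch, with your steroid-only, vehicle and cytokine-only controls, and change the medium identically in all wells. Calculate 100 × treated nuclear intensity / steroid-only nuclear intensity. Judge that against your usual response, since the 30% figure belongs to continuous exposure in A549 cells.

Keep the rinse, and pass the batches that reproduce your clear drop.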